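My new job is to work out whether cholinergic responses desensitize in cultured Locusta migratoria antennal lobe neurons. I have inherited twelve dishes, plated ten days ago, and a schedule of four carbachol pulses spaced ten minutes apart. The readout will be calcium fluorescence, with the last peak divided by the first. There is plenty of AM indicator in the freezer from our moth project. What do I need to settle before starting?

A shrinking peak only means desensitization if the dye stays put. These neurons rapidly move several common AM indicators into compartments and out of the cell, so the moth dye could create the very decline I am looking for. Drift correction would not restore the lost signal.

I will therefore order Cal-520 AM. After a 10-minute wash in L15 with 10 mM HEPES at pH 7.3, I will load at 8 µM in that medium for 90 minutes at 30 °C. The warning rests on qualitative observations from one laboratory, so the moth dye can run alongside it in a full-length pilot. Puncta would suggest sequestration, and dimming in fields I have not illuminated would suggest dye loss.

My key control is 5 µM calcimycin, given early to some dishes and late to others. This ionophore bypasses receptors, so a weaker late response would tell me to shorten the session or change the loading. Once that passes, I will finish every recording with calcimycin and express each pulse as a percentage of its peak ΔF/F.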